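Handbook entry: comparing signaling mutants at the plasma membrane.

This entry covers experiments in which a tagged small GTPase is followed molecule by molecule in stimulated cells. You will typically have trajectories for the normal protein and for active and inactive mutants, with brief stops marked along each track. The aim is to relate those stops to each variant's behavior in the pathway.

1. Track activators and effectors under matching stimulation, because any slow partner can cause stops.
2. Compare stopped time over tracked time with each variant's binding preferences, since activity alone misleads. After EGF, SOS1 stops about twice as much as BRAF, probably explaining why SOS1-binding, inactive KRAS S17N can exceed active mutants.
3. Use serum-starved wild-type as the baseline, because a dominant-negative may score highest.
4. Check GTP loading and deplete the suspected activator in your own cells, because results differ among labs.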